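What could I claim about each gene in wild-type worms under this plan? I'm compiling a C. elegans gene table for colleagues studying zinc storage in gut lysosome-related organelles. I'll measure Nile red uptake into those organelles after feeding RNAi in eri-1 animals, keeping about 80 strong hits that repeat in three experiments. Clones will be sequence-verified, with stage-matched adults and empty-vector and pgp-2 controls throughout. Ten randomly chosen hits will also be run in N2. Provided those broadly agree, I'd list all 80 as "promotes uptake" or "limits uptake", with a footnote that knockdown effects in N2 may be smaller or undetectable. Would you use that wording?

Three repeats, verified clones and stage matching make noise, mistaken clone identity and developmental delay unlikely explanations for most hits. The controls show that the assay responds. Together they support a statement about each knockdown in eri-1 animals.

The footnote goes further by implying that N2 can differ only in effect size. That treats eri-1 as wild type with stronger RNAi. However, ERI-1 also functions in endogenous small-RNA production, so its loss changes gene expression. A knockdown could therefore have an effect that depends on the mutant background. Partial and severe depletion can also differ qualitatively, for example by enlarging organelles in one case and eliminating them in the other. Some effects might be absent from wild type even with full knockdown, and some might reverse.

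These risks vary by gene. Ten random hits can expose widespread disagreement, but cannot certify the other seventy. If eight of the 80 behaved differently, a sample of ten would miss all eight about a third of the time, and requiring only broad agreement is more permissive still. Colleagues will choose individual genes from the table, so a mostly correct list could still send them after the wrong one.

With the clones and assay already in hand, testing seventy more is modest beside the original screen. The proposed wording should therefore wait until all 80 have been run in N2 with the same replication. Where an effect repeats in N2, use "promotes Nile red uptake" if knockdown lowers the signal and "limits Nile red uptake" if it raises it, flagging any reversal from eri-1. Where N2 shows no clear effect, weak knockdown remains possible, so give the observed direction as "in eri-1; unconfirmed in wild type". Those gene-specific entries should replace the blanket footnote.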